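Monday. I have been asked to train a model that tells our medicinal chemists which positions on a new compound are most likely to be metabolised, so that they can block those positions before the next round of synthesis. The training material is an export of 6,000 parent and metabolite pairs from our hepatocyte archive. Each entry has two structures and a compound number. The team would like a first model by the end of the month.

The model needs atom labels, and it will learn whatever mistakes I put in them. These entries omit co-reactants, which makes my choice of mapper important. RXNMapper can explain a new hydroxyl by borrowing an existing carbonyl oxygen, and my chemists would end up protecting an untouched position. Such borrowing probably explains why its exact-match rate runs nearly twenty points below maximum common substructure (MCS) alignment. LocalMapper keeps up with MCS, so I cannot blame learned mappers generally. I will start from MCS.

Chemists label where a reaction starts, so I also need rules.

First, I will standardise charges and tautomers, compare heavy-atom counts and test whether one structure contains the other.

When a larger metabolite contains its parent, I will label atoms gaining a neighbour, using the carboxyl carbon for carnitine conjugates. I must catch glutathione beforehand, since bond orders can shift, and label the atom receiving sulfur.

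When a smaller metabolite fits inside its parent, I will label the departing carbon at the cut, or the retained neighbour of a departing heteroatom. Ester hydrolysis gets the carbonyl carbon, or phosphorus or sulfur for inorganic esters.

Everything else is complex. Oxidative dehalogenation gets the halogen-bearing carbon. Identical skeletons get atoms whose hydrogen count or charge changes. Otherwise I will loosen the MCS and label changed environments, taking both carbons for epoxide hydrolysis and the carbonyl carbon for lactone hydrolysis.

Then I will add symmetry-equivalent atoms and log each rule used. Multistep entries, simultaneous transformations and chiral inversions must be set aside.

The mapper ranking rests on one database, so before training I will hand-check n = 1.96²p(1−p)/e² random entries, about 140 for accuracy p = 0.9 and margin e = 0.05. I will count exact, partial and neighbour-only matches separately, searching partial ones for borrowed atoms. Further review goes to complex cases.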